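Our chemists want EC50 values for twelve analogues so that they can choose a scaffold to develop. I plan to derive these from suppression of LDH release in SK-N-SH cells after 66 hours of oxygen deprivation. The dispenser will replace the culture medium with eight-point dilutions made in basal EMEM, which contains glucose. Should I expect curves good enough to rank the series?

You risk flat curves and meaningless rankings. Basal EMEM has no serum, and serum withdrawal can eliminate most hypoxic injury in this line when glucose is present. Percent protection is calculated relative to the injury in vehicle wells, so you would be dividing by almost zero.

Laboratories disagree on this effect, so establish your assay window before using any analogue. Plate equal cell numbers with zero or 10% serum, in hypoxia and normoxia, and assay at 24, 48 and 72 hours. Using each condition's own controls, calculate (sample − cell-free blank)/(full lysis − cell-free blank). The window is the hypoxic value minus its normoxic partner.

For serum-fed plates, include cycloheximide at 5 µg/mL as a protected reference. Also measure protein synthesis for your leading analogues. Slowing translation protects these cells at least partly, so the chemists could otherwise end up optimising a translation inhibitor.

Keep basal EMEM only if its window is clear and at least as wide. If serum widens the window, make every dilution in deoxygenated medium with 10% serum.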